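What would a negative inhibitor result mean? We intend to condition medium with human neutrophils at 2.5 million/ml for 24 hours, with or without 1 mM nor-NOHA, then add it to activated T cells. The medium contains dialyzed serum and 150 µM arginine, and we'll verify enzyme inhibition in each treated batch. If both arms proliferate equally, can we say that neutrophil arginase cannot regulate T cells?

**Best answer:** A dud inhibitor is the usual suspect, but your batch checks cover that.

Notice instead that you would be blocking a cumulative process and sampling it once, early. Stopping the removal of a nutrient changes nothing while supplies remain adequate, and faster signals govern growth in the meantime.

Your T cells should have enough arginine in both arms, along with a small stimulant that neutrophils shed within minutes. Equal counts would lead you to dismiss an enzyme that simply needed longer.

Expect both 24-hour arms to exceed plain medium, even with high arginase activity in the untreated one. The effect turns suppressive only after roughly 48 to 72 hours of conditioning. Add both harvests, with inhibitor present from the start in the treated arm, and include inhibitor-only wells. Divide counts by each donor's activated medium control, then read the gap between arms at each time as the arginase effect.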